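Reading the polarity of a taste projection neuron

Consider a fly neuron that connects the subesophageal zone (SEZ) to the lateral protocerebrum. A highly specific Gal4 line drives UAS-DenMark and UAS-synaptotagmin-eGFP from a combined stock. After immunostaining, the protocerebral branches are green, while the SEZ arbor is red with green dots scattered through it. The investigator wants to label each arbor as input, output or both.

The labeling suggests SEZ input and protocerebral output, but calling the SEZ arbor mixed would be premature. This reporter can stain the SEZ green with unrelated drivers, so driver specificity cannot validate the dots. The evidence is only qualitative, and your own stock needs testing. Cross it to flies without Gal4, and stain and image the offspring identically alongside your samples. Count only dots that follow the neuron's branches and clearly exceed the control range at that location. Until then, mention the dots and explain why local output is left undecided.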